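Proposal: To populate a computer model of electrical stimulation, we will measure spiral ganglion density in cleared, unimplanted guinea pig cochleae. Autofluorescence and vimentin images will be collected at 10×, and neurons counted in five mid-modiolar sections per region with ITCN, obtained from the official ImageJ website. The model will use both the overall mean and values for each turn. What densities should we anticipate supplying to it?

Review: The model will treat a detector's output as an absolute number of real objects. Such output depends on the rule separating signal from background, which can differ between releases of one tool. Once the number becomes a model parameter, nobody sees the images again, and any bias passes silently into the predictions.

ITCN has two versions, and the one specified reportedly cannot be adjusted from a threshold of 0.0. It reports about 1.6 neurons for each one counted by eye, probably because it accepts faint local maxima. I would anticipate a little over 30 per 10,000 µm², against a normal figure near 20. The model would then overstate how many neurons a given current recruits.

Please specify the UC Santa Barbara version with the threshold at 0.1, a cell diameter of 17 µm, and a minimum distance suited to your pixel size. Should any counts at 0.0 have to be used, multiplying by about 0.63 gives an approximate whole-cochlea mean. It will not serve for your regional inputs, because the factor can be near 0.5 in middle turns and 0.7 at the base and apex. For those, have identical areas counted blind by hand, and divide the manual total by the automated total separately for each turn.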